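When testing whether a purified protein forms condensates, one naturally adds crowder and salt and takes aggregates as a negative result. For a large oligomer, this can mislead. The barrel-forming Synechocystis ESCRT-III protein IM30 forms irregular aggregates in 10% PEG and 100 mM NaCl, but spherical droplets when 3 M urea is included. Its assembly-defective mutant IM30* forms droplets without urea.

The assembled state makes IM30 aggregate in crowder and salt, and disrupting it allows droplets. Assembly may tie up flexible regions that drive condensation, but that isn't established, and the partial unfolding that accompanies disassembly could be what matters.

For IM30, and as the starting point for similar oligomers, do the following:

1. Keep 3 M urea in the final sample, with 32 µM protein, 20 mM HEPES at pH 7.6, 100 mM NaCl and 10% (w/v) PEG 8000. This much urea largely disassembles IM30 barrels while sparing the helical hairpin core, and switches the product from aggregates to droplets. Premixing the protein with 4 M urea works; count that urea toward the final concentration.

2. Read turbidity at 350 nm after five minutes, and classify samples by differential interference contrast microscopy after fifteen. Aggregates and droplets both raise turbidity. Include controls with buffer alone, urea alone, and PEG and salt without urea.

3. Cross-check with an assembly-defective mutant without urea, and use it to map conditions. Disassembly alone is insufficient: IM30* needs crowder and a minimum of 10–25 mM NaCl. In 10% PEG and 100 mM NaCl it condenses from roughly 4 µM protein, and higher salt suppresses droplets at such low protein concentrations.

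Round shape doesn't establish that the droplets in urea are liquid, and even IM30* droplets recover only partly after photobleaching. Droplets in urea and PEG also don't show that cellular puncta are condensates.

Don't assume that the switch carries over to other proteins, crowders or pH values. For a new protein, start at 3 M urea and check size and folding by light scattering and circular dichroism, without PEG and salt. If the oligomers persist or the core unfolds, titrate urea and try the lowest concentration that dissociates the oligomers while sparing the folded core.

Leave urea out if the protein is already disassembled or forms droplets as purified; urea reduces IM30* condensation. But when a stable oligomer aggregates under crowding, disassemble it and retest before concluding that it cannot form condensates.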